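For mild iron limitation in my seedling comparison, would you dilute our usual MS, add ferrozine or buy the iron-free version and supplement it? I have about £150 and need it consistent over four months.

I'd use iron-free MS and add the iron back. It changes only the nutrient you care about, and one lot should cover four months. A 10 to 50 litre pack should fit your budget, but check the price with shipping.

Ask for the full composition before ordering. Premixes can contain citrate, a chelator absent from standard MS that may lower seedling iron and affect zinc differently between genotypes. If you're comparing metal content, make the medium from individual salts, or pilot the premix beside homemade medium with each genotype.

I'd set it up like this:

1. Keep your usual MS strength and sucrose, and buffer with 0.5 g/L MES at pH 5.7, because iron availability is very sensitive to pH.
2. Make a 10 mM NaFe-EDTA stock, filter sterilise it and freeze aliquots in the dark, since light degrades it. Add it after autoclaving.
3. Run a wild-type pilot at 0, 1, 2, 5, 10 and 50 µM iron, with 50 µM as your sufficient control. I'd expect mild limitation at around 2 to 10 µM.
4. After 7 to 10 days, choose the dose that gives slightly paler leaves and perhaps 20 to 30% less chlorophyll without severe stunting. Raised root ferric chelate reductase activity or IRT1 expression will confirm the response.
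5. Grow the genotypes side by side on each plate, with at least four plates per treatment and the sufficient control in every run.

Reserve a single lot of agar before the pilot. Agar can carry enough iron to erase a mild deficiency, so changing tubs midway can shift your results. Keep the MS powder tightly sealed and dry, too.

Ferrozine is the better choice for severe deficiency, typically at 100 to 300 µM in iron-free medium for about three days after transfer. In ordinary MS it is harder to tune to a mild effect. Diluting MS lowers every nutrient together, and even quarter strength still contains 25 µM iron, so it only suits a general low-nutrient comparison.

Making MS from individual salts is also the fallback if the iron-free powder is too expensive. If even your zero-iron plates stay green, switch to a purer agar or wash yours with EDTA and rinse it thoroughly.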